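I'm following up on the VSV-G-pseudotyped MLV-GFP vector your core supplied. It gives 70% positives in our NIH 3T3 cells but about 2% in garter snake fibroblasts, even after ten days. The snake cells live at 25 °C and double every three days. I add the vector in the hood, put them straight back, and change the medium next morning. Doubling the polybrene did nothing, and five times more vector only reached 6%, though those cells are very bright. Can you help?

The likeliest problem is that the cells go straight back to 25 °C. MLV transduces poorly in the cool, probably because its enzymes are adapted to mammalian temperatures. Try 37 °C for the 12 to 20 hours with vector, then change the medium and return the cells to 25 °C. Your 3T3 result shows the stock is good, and the bright positives show the promoter works.

Slow division is the next suspect. MLV can only reach the chromosomes during mitosis and decays within hours of entry, so with a three-day doubling time, many cells won't divide soon enough. Less likely, the snake cells take up the particles poorly or restrict them after entry.

The gain and heat tolerance may vary with species, so run one small experiment first. Compare 25, 30 and 37 °C for 16 hours at the same vector dose in replicate wells. Include vector-free wells with and without polybrene at each temperature to check tolerance. Seed the day before at 30 to 40% confluence, return to your original polybrene dose, and spin at about 800 g for an hour. Read GFP by flow at days five and ten, and choose the condition giving the most live positives that resume dividing. If 37 °C harms the cells, shorten the exposure or use 30 °C.

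If warming isn't enough, I'd switch to a VSV-G lentiviral GFP vector, ideally with the same promoter, because it doesn't need mitosis. Keep the warm step and compare it with MLV at matched 3T3 titres. If lentivirus wins, division is probably the remaining limit.

If you need to stay with MLV, give three doses 12 to 24 hours apart, starting the day after splitting, to catch more cells approaching mitosis, but don't hold them at 37 °C throughout. Should everything remain low, I'd suspect an entry block or restriction and nucleofect a piggyBac transposon with its transposase instead.

Do keep your 6% culture. If you only need a stable GFP population, sorting it may be enough. Collect several thousand cells or more and replate them densely in partly conditioned medium, as sparse fibroblasts often recover badly.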